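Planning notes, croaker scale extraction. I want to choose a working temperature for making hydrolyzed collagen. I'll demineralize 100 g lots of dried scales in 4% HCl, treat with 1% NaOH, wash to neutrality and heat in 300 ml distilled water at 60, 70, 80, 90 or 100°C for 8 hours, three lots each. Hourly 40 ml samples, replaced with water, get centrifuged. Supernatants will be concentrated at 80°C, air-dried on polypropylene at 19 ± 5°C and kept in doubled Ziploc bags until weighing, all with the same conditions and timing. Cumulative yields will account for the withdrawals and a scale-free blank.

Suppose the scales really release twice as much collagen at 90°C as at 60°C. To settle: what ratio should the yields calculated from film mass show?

Hot water unwinds and partly hydrolyzes the scale collagen, releasing it as soluble gelatin and peptides. With most mineral and other protein removed beforehand, each film is essentially this material plus retained water. Film mass is therefore dry solids divided by (1 − water fraction), and any water fraction common to both groups cancels in the ratio.

Could the 60°C and 90°C films hold different enough amounts of water to spoil the comparison? Air-dried gelatin holds roughly 10 to 15% water, depending mainly on humidity. These films are chemically similar and share the same concentration, drying and bagged storage, so differences in chain length or thickness should move that by only a few points. Even with one group at 10% and the other at 15%, a true ratio of 2 would read as about 1.9 or 2.1. To erase the difference, the 60°C films would have to be more than half water, which would make them obviously wet gels.

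Sampling removes about 13% of the liquid each hour, but the cumulative calculation credits that material back, and the blank covers background residue.

The yields should show a ratio of about 2:1 for 90°C over 60°C. Report them as grams of air-dried extract per 100 g of dried scales, with the mean and spread of the three lots, and use them to compare the five temperatures as planned.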